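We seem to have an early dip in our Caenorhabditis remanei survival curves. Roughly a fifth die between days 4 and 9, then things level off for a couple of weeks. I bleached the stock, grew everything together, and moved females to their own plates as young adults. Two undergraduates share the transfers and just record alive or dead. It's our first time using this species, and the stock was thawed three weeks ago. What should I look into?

Your females probably mated before you separated them. C. remanei mates as soon as it matures, and mating can cause early deaths through injury, internal hatching or rupture. Look for eggs and larvae on the female plates, since virgins produce no progeny.

Next time, pick females at L4 and discard any plate with progeny. Run about 60 virgins beside 60 deliberately mated females to see whether the dip follows mating.

Have both students record their initials and whether each loss was bagged, ruptured, dried on the wall, missing or intact. Losses that follow one person suggest rough picking, while wall losses should be censored.

If virgins still die early in both students' hands, check for contamination, then try a fresh thaw, maintained in large numbers because this species suffers badly from inbreeding.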